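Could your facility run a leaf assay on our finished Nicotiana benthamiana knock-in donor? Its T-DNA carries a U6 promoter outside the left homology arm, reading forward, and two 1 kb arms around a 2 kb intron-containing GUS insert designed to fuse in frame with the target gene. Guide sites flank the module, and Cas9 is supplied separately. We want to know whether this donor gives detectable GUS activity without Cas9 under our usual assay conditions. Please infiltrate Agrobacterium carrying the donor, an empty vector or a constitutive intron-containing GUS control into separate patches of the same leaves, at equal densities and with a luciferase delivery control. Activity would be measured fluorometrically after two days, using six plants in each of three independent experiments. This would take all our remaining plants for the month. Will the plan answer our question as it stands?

A donor without its own gene promoter is not necessarily silent in an infiltrated leaf. Many T-DNA copies are available for transcription before any integration. Although U6 normally recruits polymerase III, which would tend to stop at runs of thymidines and does not make ordinary messenger RNA, such promoters can also support some polymerase II transcription. This one points towards GUS, and the left arm might supply further promoter activity or an in-frame start codon. Activity without Cas9 is therefore plausible. That is the very possibility being tested, however, and removing the promoter would mean testing a different donor.

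A misleading positive would have to come from something other than donor expression in plant cells. Agrobacterium cannot splice the intron, so bacterial production of GUS is not a serious concern. Endogenous activity and leaf fluorescence are measured by the empty-vector patches on the same leaves. Rare recombination without Cas9 would be unlikely to contribute much, and would still count as activity under the question asked.

A misleading negative could follow poor delivery or a failed assay, but the luciferase and constitutive intron-containing GUS controls cover those failures. Two days is adequate for transient expression, and fluorometry is sensitive. Weaker or later expression might escape detection, but the claim concerns detectability under these conditions. Comparing patches within leaves removes much of the variation due to leaf age, while six plants in each of three experiments should distinguish a consistent excess from one unusual batch.

The design will not identify which sequence drives any signal. That would need additional constructs, and dividing the remaining plants among them would weaken the comparison requested before there is any signal to explain.

The plan will answer the question as it stands, and the facility should run it unchanged. Whether the donor will prove active is uncertain, but there is good reason to trust either outcome, judged by the paired difference between donor and empty vector across the three experiments.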